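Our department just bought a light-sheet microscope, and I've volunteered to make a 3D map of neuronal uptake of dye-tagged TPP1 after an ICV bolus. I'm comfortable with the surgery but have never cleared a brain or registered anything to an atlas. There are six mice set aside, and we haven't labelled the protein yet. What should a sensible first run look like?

Pilot iDISCO+ on hemispheres from three mice, keeping three in reserve.

1. Label the proenzyme with Alexa Fluor 647 NHS ester at one or two dyes per molecule. Remove free dye and confirm that mannose 6-phosphate blocks uptake in cultured cells.
2. Give two mice about 50 µg in 5 µl, and one vehicle. Perfuse the dosed pair at 24 and 72 hours, since early signal may be mostly perivascular.
3. Fix overnight, then section one hemisphere for NeuN and LAMP1 confocal imaging, because dye alone cannot identify neurons.
4. If neurons are labelled, clear the other, practising on spare tissue first. Check that your objective tolerates dibenzyl ether, and otherwise use CUBIC.
5. Image at roughly 2 µm per pixel, adding 488 nm autofluorescence for Allen atlas registration in brainreg.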